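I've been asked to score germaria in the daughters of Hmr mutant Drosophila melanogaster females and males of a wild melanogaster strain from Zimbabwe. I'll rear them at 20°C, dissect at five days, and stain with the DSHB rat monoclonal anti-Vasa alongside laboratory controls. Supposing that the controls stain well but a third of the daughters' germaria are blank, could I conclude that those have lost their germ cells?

I'd be reading absence from a single antibody, in the offspring of unlike parents. A reagent that recognises one version of a protein scores cells as missing whenever they make only another version. That happens in daughters of melanogaster mothers and simulans fathers: their germaria contain detectable Vasa only of the simulans kind, which this monoclonal doesn't bind, so occupied ones can look empty.

But that requires a simulans allele, and my fathers, however distant their origin, are melanogaster. Both copies of vasa come from the species that the antibody recognises. I'll use the monoclonal as planned, read blank germaria as germ cell loss in the ordinary way, and report occupied germaria over all those scored, for daughters and controls.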